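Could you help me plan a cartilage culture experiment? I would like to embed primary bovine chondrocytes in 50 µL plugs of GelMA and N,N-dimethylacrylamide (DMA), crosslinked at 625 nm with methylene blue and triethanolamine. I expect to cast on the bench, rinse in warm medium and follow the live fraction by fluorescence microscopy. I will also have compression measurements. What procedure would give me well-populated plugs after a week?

Build a cold cure into your first batch. DMA kills NIH-3T3 fibroblasts in this chemistry, and at 4% DMA a bench cure leaves their day-two viability at about half that after a 4 °C cure. Chondrocytes may respond differently, so let that batch decide which steps you adopt.

1. Start with 4% GelMA and only 2% DMA, plus your initiators.

2. Illuminate a cell-free plug for about ten minutes at 4 °C, then hold it at 37 °C for an hour. Cold slows crosslinking and also sets GelMA physically, so firmness alone tells you little. If the plug melts, lengthen the exposure and repeat.

3. Chill the moulds and medium for the cold steps before harvesting cells. Add the cells only when the lamp is ready, and do not treat ice as safe storage for mixed ink.

4. Divide the batch into three. Give one portion a 4 °C cure and a 4 °C wash, another a 4 °C cure and a warm wash, and the last your bench cure and warm wash. Match the waiting, illumination and washing times.

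5. Wash each plug in 3 mL of medium for ten minutes, then incubate in fresh medium. A short cure leaves most DMA unreacted, which makes cold washing worth trying, although it has no established benefit of its own.

6. Count live cells on day one, and again on day seven. Staining straight after casting would miss cells that die later.

7. Hold chilling time constant, and compress both cold-cured and bench-cured plugs, since chilling before curing stiffens some GelMA formulations.

Choose from the day-one counts. If both cold-cured groups beat the bench group by a similar margin, adopt the cold cure and wash however is convenient. If the cold wash adds a further gain, keep both steps. If neither helps, use your bench routine.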